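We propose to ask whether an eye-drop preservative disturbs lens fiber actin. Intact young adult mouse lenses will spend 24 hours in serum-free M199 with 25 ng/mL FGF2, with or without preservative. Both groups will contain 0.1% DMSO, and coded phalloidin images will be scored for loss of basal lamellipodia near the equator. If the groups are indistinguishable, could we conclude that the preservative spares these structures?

Reviewers will probably ask about the solvent, but it is matched between groups and below the 0.2% that these lenses tolerate. My concern is that the medium contains an active signal which regulates the very structure being scored. An assay can reveal the loss of something only to the extent that its controls retain it. If the culture conditions have already removed much of it, harmful and harmless treatments can look alike.

Here the signal is FGF2, which suppresses basal protrusions. At 5–25 ng/mL, it suppresses them beyond what maintenance requires and crowds the tips together. The preservative would have few lamellipodia left to abolish, so matching images would not support your conclusion, and you might clear a compound that does interfere with them.

Please specify 1 ng/mL FGF2 in both groups. That is enough to keep equatorial fibers near normal for 24 hours, and the much higher doses that differentiate explants are no guide. Don't omit it, because packing then deforms and extra protrusions appear.

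Add freshly fixed lenses as well, and align their images with the vehicle controls at the fulcrum. Both should show smooth hexagonal bases in the youngest fibers and lamellipodia in slightly older ones. The evidence is largely qualitative, and even 1 ng/mL may reduce normal lamellipodia. If the two differ, compare 0, 0.5, 1 and 5 ng/mL and adopt the closest match before testing the preservative.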